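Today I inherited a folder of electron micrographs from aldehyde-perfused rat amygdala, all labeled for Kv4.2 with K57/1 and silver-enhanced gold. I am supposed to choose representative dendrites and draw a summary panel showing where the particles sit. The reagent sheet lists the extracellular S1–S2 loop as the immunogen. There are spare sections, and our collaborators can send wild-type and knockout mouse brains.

My instinct is to draw dots outside, but K57/1 labels the cytoplasmic side in tissue fixed this way, and the P-face in replicas. Dismissing inner particles as scatter would leave me choosing unrepresentative pictures. The evidence is narrow, so I'll tally both sides of crisply cut membranes, stain spare sections for the intracellular C-terminus, and process both mouse genotypes identically. If the inner label matches and requires Kv4.2, I'll draw it inside and mark the predicted epitope separately. My legend won't claim a revised topology, because nobody knows the cause.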